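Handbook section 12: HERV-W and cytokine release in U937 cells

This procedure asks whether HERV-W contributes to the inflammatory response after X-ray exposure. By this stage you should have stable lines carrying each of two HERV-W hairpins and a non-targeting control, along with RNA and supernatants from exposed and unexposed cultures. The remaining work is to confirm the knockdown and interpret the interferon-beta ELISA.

Silencing one endogenous retrovirus family can lower distant families too, possibly through weaker interferon or NF-κB signaling at their promoters. Evidence is sparse, so check every line.

1. Choose about five other expressed families regardless of similarity, because sequence searches cannot predict signaling effects.
2. Measure them beside HERV-W in all conditions, using primers that exclude HERV-W so its loss cannot mimic theirs.
3. Calculate 2^(−ΔΔCt) with confidence intervals, because "spared" requires excluding a meaningful drop.
4. If others fall, attribute the ELISA change to several reduced families, since any could supply the active RNA.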